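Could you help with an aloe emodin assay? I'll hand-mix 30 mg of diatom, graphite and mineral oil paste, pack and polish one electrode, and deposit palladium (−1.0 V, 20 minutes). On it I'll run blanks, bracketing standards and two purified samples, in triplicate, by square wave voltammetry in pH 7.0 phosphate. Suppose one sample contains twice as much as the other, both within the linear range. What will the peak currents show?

The more concentrated sample should give about twice the blank-corrected peak current of the other, at essentially the same potential. Your standards should convert those currents into a concentration ratio close to 2:1.

Within the linear range, square wave peak height equals a slope times concentration, plus any intercept. The slope depends on the active electrode area, the electron transfer kinetics and the waveform settings, while the pH 7.0 buffer holds the potential of this proton-coupled reaction steady. If the calibration has a noticeable intercept, the raw currents will depart somewhat from 2:1, so read both concentrations from the fitted line.

Hand-mixed paste and electrodeposited palladium can give quite different sensitivities from one electrode to the next. That would matter if the samples were measured on separate electrodes, or if you borrowed a calibration from another preparation. Here, every standard and sample meets the same surface, so whatever sensitivity you happen to obtain applies to them all and cancels from the ratio. A gradual change in that surface large enough to obscure a twofold difference would be obvious in your bracketing standards and triplicates.

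Go ahead as planned, using the same waveform and the same waiting time before each scan. Measure each peak above its baseline and report the mean concentration and spread for each sample. The absolute currents will be particular to this electrode, but the twofold difference should be clear.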